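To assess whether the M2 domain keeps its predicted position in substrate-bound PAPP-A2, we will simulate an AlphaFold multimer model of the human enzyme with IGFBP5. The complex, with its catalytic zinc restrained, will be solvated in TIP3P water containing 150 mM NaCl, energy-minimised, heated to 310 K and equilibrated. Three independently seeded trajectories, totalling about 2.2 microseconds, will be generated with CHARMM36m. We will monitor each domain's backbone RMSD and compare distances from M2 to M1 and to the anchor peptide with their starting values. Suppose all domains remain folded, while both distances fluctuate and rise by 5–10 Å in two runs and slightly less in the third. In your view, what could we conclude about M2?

You could conclude that M2 stays folded but does not keep its predicted position in these simulations, behaving as a mobile domain that moves away from M1 and the anchor peptide.

Stable folds alongside changing distances indicate movement of the domain as a unit. A rise of 5–10 Å exceeds the roughly 1–2 Å expected from local thermal motion, and all three independent runs move in the same direction. Some of this could be relaxation from an imperfect AlphaFold placement, but that would still mean the predicted position is not held. Roughly 0.7 microseconds per run is enough to show that departure, though too short to establish M2's preferred position in solution.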